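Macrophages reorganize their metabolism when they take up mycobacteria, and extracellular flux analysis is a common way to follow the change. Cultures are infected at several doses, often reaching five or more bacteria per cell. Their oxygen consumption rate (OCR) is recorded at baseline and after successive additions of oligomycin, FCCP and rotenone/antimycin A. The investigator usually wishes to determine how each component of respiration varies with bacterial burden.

A hasty analysis can overstate how strongly infection suppresses respiration, and may even report rates below zero. It assumes that OCR after the last addition represents a constant non-mitochondrial background. At high burdens, however, FCCP followed by rotenone/antimycin A can elevate this rate. The excess is then wrongly deducted from both basal respiration and proton leak. Once final OCR exceeds baseline, both become negative.

The remedy is to measure background in cells that never encounter FCCP.

1. Divide every condition, including the uninfected one, into two arms on one plate, allowing about six wells or more per arm.
2. Remove extracellular bacilli by washing, and assay the final wash for carryover. Bacterial respiration is usually a minor contribution.
3. After baseline measurements, run the full sequence in one arm. In the other, substitute vehicle for FCCP on the same schedule.
4. Examine the raw traces and normalize the rates. The arms should coincide until the substitution. If they also end together, as is likelier at low doses, conventional analysis suffices.
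5. Otherwise, define NM as the mean of the post-inhibitor minima in the vehicle arm. Each dose requires its own NM, since infection alone can increase it.
6. Apply the following equations, and verify that leak lies between zero and basal respiration.

Basal respiration = last baseline OCR − NM

Proton leak = oligomycin minimum − NM

ATP-linked respiration = last baseline OCR − oligomycin minimum

Maximal respiration remains uncertain because the background at the FCCP peak is unknown. Report the peak minus NM alongside the peak minus the same well's final minimum, noting any change in interpretation. Spare capacity may likewise include non-mitochondrial consumption.

An earlier experiment that yielded negative values should be repeated with this design, since deleting or zeroing them leaves the bias unresolved. The evidence is limited to human macrophages, and the proposed cause, an NADPH oxidase burst, is unconfirmed. Comparing the arms shows whether a particular system needs the correction.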